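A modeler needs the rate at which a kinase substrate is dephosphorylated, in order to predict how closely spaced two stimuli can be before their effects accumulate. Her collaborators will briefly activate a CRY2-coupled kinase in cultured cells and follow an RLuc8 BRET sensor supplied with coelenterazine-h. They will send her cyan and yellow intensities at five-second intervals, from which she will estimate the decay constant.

Ordinarily one would stimulate near 450 nm and fit the ratio's decay, but light around 440 nm temporarily suppresses this luciferase reaction. Let undisturbed intensities be C and Y, with fractional losses c(t) and y(t). The detector receives C(1 − c) and Y(1 − y), so

measured ratio = (Y/C) × (1 − y)/(1 − c).

Because c exceeds y, the extra factor starts above one and relaxes within about two minutes, contaminating the fitted rate. Make both losses negligible by stimulating for 100 ms with narrowband 490 nm light. Before fitting, verify that identically pulsed cells with sensor and substrate, but without CRY2, stay flat.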